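A hurried reader takes a subthreshold score in a bacterial extract screen to mean that a protein cannot bind the nucleotide pppGpp. Selective binders can score just that way, probably because other proteins capture the probe and inflate the background.

Similarly, an imperfect match to a kinase's target motif seems to exclude a site from detection by a motif antibody. Such antibodies accept partial matches, however, so real sites go uncounted. Strict definitions lose the less obvious positives in both cases.

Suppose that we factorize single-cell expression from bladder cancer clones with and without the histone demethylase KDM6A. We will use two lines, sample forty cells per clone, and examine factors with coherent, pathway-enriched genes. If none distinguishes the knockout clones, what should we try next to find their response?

Only candidates fitting a template will have been examined, which leaves atypical ones unseen. The excluded factors are our low scorers and partial motifs, and ignoring them could make an active knockout seem inert.

Return to them first. An unenriched, weakly coexpressed factor can describe cells that diverge from one another, though for KDM6A this is conjecture. If one rises with knockout, compare it with factors from thirty gene-wise shuffles. Under variability, its top cells should be less alike, and its usage more closely tied to clone dispersion. Control for depth, look for rising chromatin accessibility entropy, and ask whether this behaviour recurs in the second line, whichever genes contribute.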